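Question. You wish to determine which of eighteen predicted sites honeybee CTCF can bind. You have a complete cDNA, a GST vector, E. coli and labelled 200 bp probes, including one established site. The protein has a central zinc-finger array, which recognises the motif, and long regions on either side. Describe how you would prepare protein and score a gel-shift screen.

Model answer. The tempting economy is to express only the recognition domain, letting a part represent the whole. However, interactions often draw on neighbouring material for extra contacts or correct shape, so simplified preparations can understate them. For example, purified trimers of the synaptic protein gephyrin fail to form a stable complex with collybistin in plain buffer, whereas larger assemblies succeed, probably because they permit an additional contact between gephyrins.

Here the finger array would be the simplified preparation, and the side regions the omitted support. The likely error would be rejection of real sites. The isolated fingers of Drosophila CTCF are known to miss sites bound by the full-length protein, though whether this reflects contacts or folding is uncertain. The bee protein may differ, so a direct comparison is warranted.

I would clone the entire coding sequence as a GST fusion, since bacteria can produce the fly equivalent in active form. I would confirm that it is intact, and try cooler induction if it degrades. I would titrate it, starting with 0.2 µg, alongside equimolar fingers, with GST alone and an unrelated probe as controls. Failure with the fingers decides nothing. A candidate is negative only if it remains unshifted across a full-length titration that shifts the established site.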